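A molecular biologist would assume that equal doses of inducer give equal amounts of an engineered protein. Yet destroying the cofactors CBP and p300 can raise its production. The surplus may hide weaker binding to chromosomes, making the cofactors seem unnecessary.

Yeast biologists follow recycling of an internal membrane by the cutting of a protein tag. The chemical DTT provokes recycling but probably also hinders the cutting, so a strong response can look weak. In both cases, the treatment seems to reach into the measurement itself.

Exercise.

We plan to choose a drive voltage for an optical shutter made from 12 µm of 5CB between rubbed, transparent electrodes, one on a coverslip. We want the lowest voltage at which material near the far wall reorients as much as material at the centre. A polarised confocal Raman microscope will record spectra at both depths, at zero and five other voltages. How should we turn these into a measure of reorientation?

Solution. The voltage acts on material through which the measuring light must travel. As is suspected of the cofactor loss and the DTT, it can therefore change both the process and the efficiency with which it is reported. Reorientation alters the refractive index, which moves and distorts the focus even with the stage still. Any resulting loss of light inflates a raw off/on ratio, by an amount that varies with depth and voltage. The two depths could appear to agree at the wrong setting.

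The biologists must match protein levels or change assays, but we can divide the error out, because two bands from the same volume share it. Polarise along the rubbing direction, and record the orientation-sensitive band near 1605 cm⁻¹ (S) with the polarisation-insensitive band at 625 cm⁻¹ (N). Calculate R = (S_off/N_off)/(S_on/N_on) for every depth and voltage, carrying through the noise in N. Choose the lowest voltage at which both R values clearly exceed one and agree.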